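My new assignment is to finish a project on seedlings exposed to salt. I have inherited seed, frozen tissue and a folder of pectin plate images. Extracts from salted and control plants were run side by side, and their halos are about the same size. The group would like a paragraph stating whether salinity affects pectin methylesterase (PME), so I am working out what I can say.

Above all, I need to test the same extract in gels with and without 100 mM added NaCl. The old images compare enzymes after their native ions were replaced by a common buffer. If salt simply makes existing PME work faster, matching halos are just what I should expect.

I'll make at least three fresh extracts using 500 mM KCl, so that no NaCl rides along into the controls. Every well gets 5 µg protein in the same volume, since potassium can affect PME too. Boiled extract on each gel will reveal any staining artifacts. Our base gel already holds roughly 100 mM sodium, so I'll need several doses to judge the effect size.

Then I want evidence from the plants. I'll blot their pectin and probe with 2F4 and LM18 for de-esterification, since LM19 and LM20 alone could miss it. I'll also grow salted seedlings with added calcium, which should lessen the change.

If all this agrees, my paragraph can say that salt probably activates existing PME. It cannot name a tissue or isoform.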